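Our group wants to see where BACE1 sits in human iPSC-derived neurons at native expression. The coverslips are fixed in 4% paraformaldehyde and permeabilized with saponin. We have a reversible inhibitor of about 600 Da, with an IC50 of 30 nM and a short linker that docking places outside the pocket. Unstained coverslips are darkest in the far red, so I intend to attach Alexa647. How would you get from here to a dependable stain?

What stands out is that your dye would be at least as large as your inhibitor and held close to it. It will act as part of the ligand even if the linker points into solvent. Changing the dye can move potency a hundredfold, and a cyanine Alexa647 conjugate can stain live overexpressing cells but fail on fixed ones. A dark background cannot rescue a probe that does not bind.

1. Make the Alexa488 conjugate first. This sulfonated rhodamine is the better starting choice for binding. Alexa568 is a reasonable second color, though it may give more nonspecific signal.

2. Measure the conjugate and parent in the same activity assay. Include probe-only wells, since the dye can leak into a fluorescent readout. Confirm binding independently, for example by looking for a slowly diffusing component in fluorescence correlation spectroscopy after adding BACE1.

3. Estimate occupancy as c/(c + Kd), where c is the free probe concentration. At 200 nM, a Kd of 5 nM would fill about 98% of sites, whereas 500 nM would fill about 29% before washing. IC50 is only a rough stand-in for Kd.

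4. Stain your fixed, permeabilized neurons with 100 to 300 nM probe for 15 minutes at room temperature, then titrate for contrast. Buffer at pH 7.4 is fine. Keep the saponin, because these probes do not cross intact membranes.

5. Stain unfixed neurons in parallel. If only those label, suspect fixation and try adding probe before fixing.

6. Check that the signal disappears after preincubation with about 2 µM unlabeled inhibitor, and in BACE1 knockout cells.

The evidence behind this dye preference is limited, and some rhodamines, such as silicon rhodamine, can also badly weaken an inhibitor. Let your own potency assay and fixed coverslips settle the choice.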